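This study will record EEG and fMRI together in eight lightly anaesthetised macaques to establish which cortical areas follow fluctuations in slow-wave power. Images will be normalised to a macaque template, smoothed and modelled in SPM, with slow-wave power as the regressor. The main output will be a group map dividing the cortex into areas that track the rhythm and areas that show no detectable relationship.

Coverage will be established before any area is classified. In human recordings with a Philips Intera 3T, 32-channel BrainAmp and SPM8, left parietal cortex can be dark enough to be discarded as non-brain. That warrants a whole-brain check in macaques, because an area excluded in one animal would go untested in the group and appear unrelated to the rhythm.

We will overlay individual and group masks on the anatomy, tabulate coverage by area, and inspect mean functional images for darkness matching any gaps. Intact coverage and intensity will leave the standard analysis unchanged.

Where usable signal is excluded, each animal's smoothed volumes will be multiplied voxelwise by G / M, with near-zero denominators guarded. M is its smoothed mean image, and G is the average of those images. Both model levels will be refitted and coverage rechecked. This is a practicable option without established superiority over mask adjustment. Shared darkening will persist, so remaining gaps will prompt a lower intensity threshold with an explicit brain mask, which may admit noise.

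Only tested areas will be classified, and those lacking usable signal will be listed as not assessable.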